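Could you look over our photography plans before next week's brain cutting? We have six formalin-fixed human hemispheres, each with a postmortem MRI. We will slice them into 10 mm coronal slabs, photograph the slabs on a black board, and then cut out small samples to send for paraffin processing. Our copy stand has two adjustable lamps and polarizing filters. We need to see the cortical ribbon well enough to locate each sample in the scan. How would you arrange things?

Use the copy stand in the normal way, with the camera looking straight down. Special lighting becomes necessary when you photograph tissue inside paraffin, because deeper anatomy shows through the wax. There you would capture the polarized reflection with the lamp slightly off Brewster's angle. Your photographs come before embedding, so there is no wax to see through, and fixed slabs have useful natural gray/white contrast.

1. Set the lamps at about 45° on either side and check that the board is evenly lit.
2. Blot each slab. If wet highlights persist, cross the lens polarizer with those on the lamps.
3. Lock exposure and white balance, and place a ruler level with the cut surface.
4. Photograph the slabs in order, recording which face is up.
5. Photograph them again after sampling so that each sample's position is documented.
6. Scale and mask the images, assemble them using the slab thickness, and register them with the MRI.

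Check the overlay at the ventricles and nearby sulci before assigning coordinates to a sample.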